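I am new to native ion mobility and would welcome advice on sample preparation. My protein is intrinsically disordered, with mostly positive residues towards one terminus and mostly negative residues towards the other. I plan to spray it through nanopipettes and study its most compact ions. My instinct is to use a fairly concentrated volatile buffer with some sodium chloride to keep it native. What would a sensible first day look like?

Spend the day on two samples. Make the main one in 20 mM ammonium acetate with no sodium chloride, and the comparison in 100 mM ammonium acetate. Give them the same pH, protein concentration, tip size and gentle source conditions.

Your instinct could backfire with that charge pattern. Acetylated α-synuclein sprayed from nanopipettes can produce more extended ions as ionic strength rises, even when the only salt is ammonium acetate. Sodium chloride can leave hardly any compact ones. That direction comes from the chain expanding in solution, and sodium adducts do not determine it. The ends probably attract each other less in salt. Your protein may behave differently, which is why you need the second sample.

For each run, build one cross section distribution by summing all charge states weighted by intensity. Note the compact proportion and its absolute signal, including adducts.

If a later question concerns physiological conditions, put the salt back. For compact ions, stay dilute unless 100 mM gives more, and settle a tie on stability and signal.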